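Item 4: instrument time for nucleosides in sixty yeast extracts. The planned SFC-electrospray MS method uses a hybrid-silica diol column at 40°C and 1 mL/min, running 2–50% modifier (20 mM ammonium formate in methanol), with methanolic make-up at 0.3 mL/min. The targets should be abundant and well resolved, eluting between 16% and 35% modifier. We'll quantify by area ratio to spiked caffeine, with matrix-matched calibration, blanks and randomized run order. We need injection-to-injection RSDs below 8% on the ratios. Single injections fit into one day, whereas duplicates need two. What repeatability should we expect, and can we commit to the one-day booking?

Abundant, resolved nucleosides should integrate well, and at 16–35% modifier plus make-up, the source receives enough methanol for a steady spray. Their raw areas could plausibly repeat within a few percent. Matrix-matched calibration addresses average suppression, blanks reveal carryover, and randomization keeps drift from posing as biology.

The 8% limit applies to a ratio, though, so where does caffeine elute? It lacks the ribose and hydrogen-bond donors that retain nucleosides on a diol phase. It should emerge much earlier, at low modifier and possibly near the injection disturbance. There, peak shape is more sensitive to sample solvent, and transfer into the source is more exposed to expanding carbon dioxide.

Does the make-up remove that risk? At 0.3 mL/min it should prevent solvent starvation, but it cannot repair an injection-distorted peak or make caffeine share the targets' ionization conditions. Caffeine will cancel injection-volume variation while adding its own independent noise to every result. For illustration, independent errors of 4% in a target and 9% in caffeine produce nearly 10% in the ratio. Calibration cannot remove that scatter, so I would not promise less than 8% as written.

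Would duplicates help? Averaging would reduce random error by about 30%, but the injection-to-injection RSD would be unchanged. A second day is an expensive way to compensate for a poorly placed standard.

Replace caffeine with a nucleoside standard that elutes within the target window, preferably an isotope-labeled version of one target. Ratios repeating to around 5% are then a reasonable expectation, though still unmeasured. Book one day for single injections, and open it with six injections of a spiked, pooled extract. If the ratio RSDs are below 8%, run the sixty straight through. If they are not, hold the extracts and use the day to correct the injection or spray conditions before rebooking.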